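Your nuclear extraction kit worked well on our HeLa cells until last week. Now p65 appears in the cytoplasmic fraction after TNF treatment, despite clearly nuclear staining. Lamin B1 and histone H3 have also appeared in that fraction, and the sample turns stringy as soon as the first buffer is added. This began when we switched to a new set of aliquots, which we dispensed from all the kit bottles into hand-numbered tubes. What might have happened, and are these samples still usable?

Most likely the aliquots were mixed up, and your first tube contains nuclear extraction or lysis buffer. Immediate stringiness means DNA is escaping from ruptured nuclei, which also explains the cytoplasmic p65, lamin B1 and H3. If any buffer comes concentrated, check for a missed dilution too.

These samples can't tell you about localization. If you kept everything, recombine each sample's fractions, add SDS buffer and sonicate for total protein blots.

To confirm, treat two small pellets with the suspect aliquot or first buffer from the original bottle, then examine with trypan blue. The correct buffer should leave intact blue nuclei without stringiness. If it does, replace the whole aliquot set, labeling by name. If both turn stringy, use a fresh bottle. Repeat the TNF treatment with fresh, unfrozen cells.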